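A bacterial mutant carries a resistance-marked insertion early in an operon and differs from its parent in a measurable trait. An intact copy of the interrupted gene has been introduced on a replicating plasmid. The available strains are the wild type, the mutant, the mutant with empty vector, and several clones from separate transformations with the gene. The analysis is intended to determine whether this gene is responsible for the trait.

Measure downstream expression and examine the chromosomal locus in the complemented clones before crediting any rescue to the supplied gene.

The insertion may silence the rest of the operon, and the plasmid may undo that silencing by recombining through the sequence it shares with the chromosome. One crossover beyond the insertion puts the plasmid promoter and an intact gene ahead of the remaining genes, while retaining resistance. Two crossovers can remove the insertion. Empty vector can do neither, and downstream expression can return in every independent clone. The mechanism is inferred from limited evidence and its general frequency is unknown, so test the actual strains.

1. Sample all four strain types from the cultures used to score the trait. Assay downstream genes absent from the plasmid by immunoblot or RT-qPCR.
2. Amplify the locus with chromosomal primers outside the cloned region. A product of wild-type size indicates repair. Look separately for integration by vector-to-chromosome junction PCR or Southern blot, even if free plasmid can be recovered.
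3. Read the results together. If the trait recovers while downstream genes remain silent, conclude that the supplied gene suffices. If their expression returns, implicate only the operon, since they could account for none, some or all of the rescue. If the original mutant already expresses them normally, the concern largely disappears.
4. Resolve ambiguity with an unmarked in-frame deletion, complemented from a distant site with minimal shared sequence. Alternatively, give the insertion mutant only the downstream genes. Verify expression in either design.
5. Examine other available alleles. If an insertion silences the downstream genes equally, preserves the relevant function of the first gene and leaves the trait normal, downstream loss alone is an unlikely explanation.

Report phenotype, expression and locus structure for each clone. Describe confounded rescue as inconclusive about the gene, which may still be involved.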